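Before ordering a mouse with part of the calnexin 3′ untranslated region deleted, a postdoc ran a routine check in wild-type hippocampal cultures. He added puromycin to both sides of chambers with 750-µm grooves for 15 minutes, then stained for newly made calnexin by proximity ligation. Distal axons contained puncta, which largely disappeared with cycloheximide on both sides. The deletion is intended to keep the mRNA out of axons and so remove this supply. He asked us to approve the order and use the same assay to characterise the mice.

The order should wait until he knows where that calnexin was made. Puromycin confined to cell bodies can generate axonal puncta over this distance and time. The journey requires only 0.83 µm/s, within reach of fast transport, and even a small share of somatic output could matter. His cycloheximide control stopped translation everywhere, so it says nothing about source. He could build a mouse to remove synthesis that scarcely occurs, or dismiss a successful deletion because somatic signal persists.

We recommend the following experiment first.

1. Give puromycin to the axonal side alone. This is the essential change. Photograph the cell bodies too, and reject chambers in which they are appreciably labelled, because isolation has failed.
2. Give sister chambers puromycin on the somatic side alone. Confirm that cell bodies are labelled, then look for crossover in the axons.
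3. Define background by treating axons with cycloheximide before axonal puromycin.
4. Test specificity with calnexin siRNA applied only to axons for about 24 hours. Axonal puncta should decline.
5. Throughout, hold the treated side at the lower volume, use equal pulses, and fix immediately.
6. Across independent cultures, count puncta per tubulin-positive axonal area at matched distances from the grooves. Call the densities from the first three steps A, S and B, respectively.
7. Estimate the importance of crossover as (S − B)/(A − B). If it is large, shorten the pulse and repeat. Do not subtract S from A, since the cell bodies in A were never labelled.

The mouse has a sound rationale if specific signal in A exceeds B with unlabelled cell bodies, and a stronger one if A also exceeds S. Crossover has been characterised for very little beyond a single membrane protein, and its mechanism is unknown. He should measure it himself now, and again in each genotype.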